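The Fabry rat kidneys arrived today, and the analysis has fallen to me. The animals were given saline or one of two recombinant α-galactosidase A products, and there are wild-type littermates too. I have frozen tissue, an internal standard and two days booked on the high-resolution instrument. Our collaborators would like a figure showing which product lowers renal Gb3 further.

One bar of summed Gb3 per group could hide the answer. Fabry mouse kidney holds mono- and di-hydroxylated Gb3 that enzyme scarcely touches, so totals stall around halfway and different products look alike. I do not know that rats behave this way. The evidence is limited and comes from male mice, so my run has to test it.

I will scan protonated ions over m/z 750–1600, matching within 2 ppm and covering C16 to C26 chains with their unsaturated forms. Ordinary d18:1/16:0, neutral mass 1023.67, counts as non-hydroxylated, and I will look 15.9949 and 31.9898 Da above each such species. Pooled saline and treated extracts will settle the list before I compare groups.

Each rat then gets three class sums, scaled to internal standard and protein. If the hydroxylated sums sit near saline while the other falls, my main panel will show the products' geometric mean ratio for non-hydroxylated Gb3, with a confidence interval. Either way, I will plot percent remaining for every class and the total. Should both products reach wild-type levels in the responsive class, ranking them will take a lower dose.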